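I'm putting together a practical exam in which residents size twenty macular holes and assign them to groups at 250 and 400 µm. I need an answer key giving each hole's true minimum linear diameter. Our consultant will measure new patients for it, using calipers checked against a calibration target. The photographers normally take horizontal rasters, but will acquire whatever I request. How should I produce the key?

Most people would worry first about the caliper scale, but your calibration covers that. I'd look at the habit of always slicing the same way. A section shows only the width in its own plane, so when an oval lies askew, even a flawless reader reports less than its greatest width.

On routine rasters, your consultant would be that reader. The key would run small, and a resident who later found a hole's real long axis would seem to be overmeasuring. Repeat readings wouldn't expose the fault.

Despite its name, minimum linear diameter is a minimum only over depth. Over direction it is a maximum, and the widest meridian is off-horizontal in some three quarters of readings. Standard rasters come out about 45 to 50 µm short, often putting borderline holes one group too low.

Request about 24 radial sections centred manually on each hole, discarding any decentred sets. Have the consultant choose the widest meridian at 1:1 µm, then measure its narrowest gap parallel to the pigment epithelium. Record both meridian and value in the key, and give residents the whole radial set, so that finding the right section is part of the exam.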